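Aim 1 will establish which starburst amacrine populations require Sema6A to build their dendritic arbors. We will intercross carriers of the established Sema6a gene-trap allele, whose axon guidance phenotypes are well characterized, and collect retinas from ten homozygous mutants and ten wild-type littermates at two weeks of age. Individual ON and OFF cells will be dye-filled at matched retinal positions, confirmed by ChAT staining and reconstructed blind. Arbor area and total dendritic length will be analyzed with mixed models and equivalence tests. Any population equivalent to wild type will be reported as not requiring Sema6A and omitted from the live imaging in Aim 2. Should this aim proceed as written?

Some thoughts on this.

The measurement side looks sound to me. Matching retinal position handles regional differences in arbor size, ChAT confirms identity, and mixed models keep cells from one mouse from counting as independent animals. Starburst arbors are well developed by two weeks, and equivalence tests with sensible margins can support a claim of similarity.

What they would establish, though, is that a population looks normal in gene-trap homozygotes. To turn that into not requiring Sema6A, the allele must actually remove Sema6A function in the developing retina. A gene trap intercepts splicing while leaving the coding exons in the genome, so some normal transcript can be made by splicing around the insertion, and the amount can differ among cell types. The known axon guidance defects show that function falls too low for those axons. They don't show that it falls too low for every starburst dendrite.

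Would anything in the aim expose that? Genotyping and wild-type littermates would not. Even a strong ON phenotype beside normal OFF cells would not, since the two populations could need different amounts of protein. A population sustained by residual Sema6A would pass your equivalence test and then be dropped from the imaging that might have revealed a defect. Staining could reveal substantial leakage, but a blank stain could not exclude a small, sufficient amount.

I don't know that this allele leaks in retina, but I think the risk is real enough to undermine a negative conclusion, so I would change the decision rule before proceeding. Run the comparison as designed, and confirm any apparently unaffected population with an independent, validated deletion allele, removed in the germline or throughout the early retina. Until then, describe that population as showing no detectable arbor change in the gene-trap mutant, and keep it in Aim 2.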